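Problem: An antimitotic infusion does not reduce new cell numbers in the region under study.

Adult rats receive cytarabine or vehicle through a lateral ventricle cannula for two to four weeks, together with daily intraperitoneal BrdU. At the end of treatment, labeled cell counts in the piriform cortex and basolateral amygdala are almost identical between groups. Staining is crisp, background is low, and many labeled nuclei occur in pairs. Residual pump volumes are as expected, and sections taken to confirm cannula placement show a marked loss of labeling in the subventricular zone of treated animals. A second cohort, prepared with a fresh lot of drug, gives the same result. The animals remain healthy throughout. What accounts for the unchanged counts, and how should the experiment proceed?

The most likely explanation is that cytarabine does not reach these regions at an effective concentration. Loss of subventricular labeling shows that the drug is active and delivered, but it penetrates only a short distance from the ventricle before being cleared. Systemic BrdU reaches the whole brain, and the paired nuclei suggest local division, mostly of NG2 glia, which would continue despite suppression of the subventricular zone.

The quickest test uses existing sections. Plot labeled cell density against distance from the ventricle in both groups, and co-stain for Olig2 or PDGFRα, with Ki67. Suppression that fades with distance confirms limited penetration. If parenchymal cells are spared even beside the ventricle, the dose is probably too low for these slowly cycling progenitors. Ki67 in the pairs also confirms true division.

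The next step is a small pilot infusing directly into the target, with vehicle on the opposite side. A reasonable upper starting point is 2% cytarabine at 0.25 to 0.5 µl/h for a week, alongside a tenfold lower concentration. Map the depleted area and check NeuN and Iba1 for damage. Give BrdU only during infusion and perfuse promptly, because surviving progenitors repopulate quickly.

Raising the ventricular dose risks toxicity for little extra reach. If both regions must be covered, systemic temozolomide is the fallback, with blood counts and its own confirmation of depletion.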